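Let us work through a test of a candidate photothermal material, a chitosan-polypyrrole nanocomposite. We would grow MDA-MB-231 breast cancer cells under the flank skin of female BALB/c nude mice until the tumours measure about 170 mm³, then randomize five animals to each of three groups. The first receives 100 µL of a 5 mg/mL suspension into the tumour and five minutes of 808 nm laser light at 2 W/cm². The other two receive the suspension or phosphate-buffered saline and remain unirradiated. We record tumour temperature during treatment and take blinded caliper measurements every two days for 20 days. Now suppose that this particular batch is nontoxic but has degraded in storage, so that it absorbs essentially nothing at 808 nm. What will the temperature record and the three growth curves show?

With no absorption by the particles, any heating must come from the tissue itself, so we should ask whether the laser alone could damage the tumour. Water absorbs very weakly at 808 nm, haemoglobin absorbs only modestly, and these albino mice and their tumours lack melanin. Blood flow and surface cooling also carry heat away. As a rough estimate, we would expect a rise of several degrees from a starting surface temperature in the low to middle thirties, reaching around 40°C. Destroying a tumour within five minutes requires something near 50°C, and even 43°C would need a much longer exposure to do substantial harm. Laser heating should therefore fall short of affecting growth, and the nontoxic suspension has no effect of its own.

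We will see mild warming that levels off during irradiation and fades afterwards, while unirradiated tumours stay at baseline. All three groups of tumours will keep growing over the 20 days, with curves that overlap within the ordinary variation among animals.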